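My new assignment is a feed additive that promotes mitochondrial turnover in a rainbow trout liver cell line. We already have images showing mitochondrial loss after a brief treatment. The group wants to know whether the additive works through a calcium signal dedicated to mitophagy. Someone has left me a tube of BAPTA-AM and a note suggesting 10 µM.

Suppose the mitochondria stay. That could simply mean I've stalled all autophagy, as 10 µM BAPTA-AM can. I need a concentration that spares the shared pathway. I'll try 0, 2.5, 5 and 10 µM, with and without additive, giving half the wells 200 nM bafilomycin A1 for roughly two hours. Subtracting normalized LC3-II without bafilomycin from LC3-II with it gives flux. I'll interpret clearance only where flux resembles the matching chelator-free control. The 5 µM starting point for human RPE1 cells may not transfer to trout.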